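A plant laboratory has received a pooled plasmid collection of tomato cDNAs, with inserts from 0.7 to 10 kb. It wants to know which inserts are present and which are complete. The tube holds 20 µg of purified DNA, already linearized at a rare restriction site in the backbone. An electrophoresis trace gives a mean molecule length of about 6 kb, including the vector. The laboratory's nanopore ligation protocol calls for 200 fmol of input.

A hasty plan would see the wide size range and prescribe an elaborate amplification, introducing copying errors into a sample that needs no copying. The right plan follows from how molecules become reads.

1. Start with the source of amplification bias. A species with N starting copies and a constant gain g per cycle reaches N × g^c copies after c cycles. The ratio of short to long species therefore changes by (short gain / long gain)^c.

2. Establish when this matters. A few dozen templates of mixed length need dozens of cycles to make a library. Even then, gains are not fixed, and compounding guessed values can greatly exaggerate the bias. Four ten-cycle rounds, separated by bead cleanup and transfer of one third into fresh mix, can retain products from 0.7 to 10 kb. That schedule is worth trying before fractionating scarce material.

3. Calculate the present supply. For double-stranded DNA, fmol ≈ 1,515 × ng / mean length in bp. This tube contains 1,515 × 20,000 / 6,000, or about 5,000 fmol.

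4. Calculate the demand. Rearranging gives ng ≈ 200 × 6,000 / 1,515, or about 790 ng. The laboratory has roughly twenty-five times what it needs.

5. Set the cycle number. With no shortfall, c is zero, and the bias factor equals one for any pair of gains. There is no PCR to divide into rounds, and there are no PCR duplicates to identify with molecular tags.

6. Proceed with standard ligation. Repair and end-prepare about 800 ng, attach adapters, clean with the buffer that retains all fragment sizes, and sequence. Trim the vector, align the inserts to tomato transcripts, and inspect their ends for completeness.

Cleanup and pore loading have their own length preferences, so treat read counts as approximate abundances. The ordinary direct library is suitable for the inventory requested.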